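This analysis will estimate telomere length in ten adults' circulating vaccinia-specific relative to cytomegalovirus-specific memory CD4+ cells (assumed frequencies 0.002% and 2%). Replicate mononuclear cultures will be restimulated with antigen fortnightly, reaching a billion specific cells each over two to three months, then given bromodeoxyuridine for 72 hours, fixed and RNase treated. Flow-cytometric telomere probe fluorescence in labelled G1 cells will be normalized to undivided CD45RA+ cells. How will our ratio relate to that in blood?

Both populations must reach the same final number, but the vaccinia-specific cells start a thousandfold rarer. Ten million CD4+ cells would supply about 200 vaccinia-specific and 200,000 cytomegalovirus-specific precursors, requiring roughly 22 and 12 doublings, respectively. Culture therefore adds about ten more doublings to one side of the comparison.

At roughly 50 to 100 base pairs per division, that could cost an extra 0.5 to 1 kilobase, or about 10 to 20% of a typical memory cell's telomere length, which is comparable to the biological difference we might find. Activation induces telomerase, but this weakens with repeated stimulation, so we cannot assume it will compensate or apply a fixed correction. G1 gating controls DNA content and the CD45RA+ reference controls staining, but neither removes unequal erosion. Replicates will share the bias.

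We should instead measure cells after a single brief stimulation, starting with more blood and matching division numbers. As planned, our vaccinia-to-cytomegalovirus ratio will probably be lower than that in blood, and could hide or reverse a real vaccinia advantage.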